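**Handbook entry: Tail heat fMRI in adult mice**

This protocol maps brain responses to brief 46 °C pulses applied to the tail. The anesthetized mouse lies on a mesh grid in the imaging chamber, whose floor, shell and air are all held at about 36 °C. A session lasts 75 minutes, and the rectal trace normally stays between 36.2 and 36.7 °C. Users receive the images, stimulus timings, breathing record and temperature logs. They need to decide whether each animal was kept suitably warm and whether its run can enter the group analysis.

Use the rectal trace to judge warming in the usual way.

That reading can mislead when a mouse lies in cool air and a heated floor replaces its lost heat through a small patch of skin. The patch can then reach a noxious 44–47 °C despite a normal core, and the rig needs contact measurements over the pipes and a warmer enclosure. Here the air and surrounding surfaces are already at about body temperature. The mouse loses little heat, and nothing supporting it is hotter than its core, so there is no source for such a hot spot.

1. Let the chamber reach its normal settings before loading the mouse. Anesthetized animals cool quickly while equipment is still warming up.
2. Confirm that the probes have a current calibration for use in the magnet, because the field can shift the readings of some sensors.
3. Insert the rectal probe to the standard depth and secure it. A probe that slips out will report chamber temperature, which could be mistaken for a normal core.
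4. Wait for temperature and breathing to settle before scanning, since drifting physiology alters the BOLD signal.
5. Verify the pulse temperature at the tail surface, because skin may receive less heat than the thermode setting suggests.
6. Run the stimulus series while watching the logs. Core temperature should remain within about 0.5 °C of the 36.5 °C target so that runs are comparable.
7. Accept runs that meet this limit and the routine motion and breathing criteria, and analyze the pulses against the rest periods. Those periods are a reasonable thermally neutral baseline.
8. Report the chamber settings and rectal range so that others can reproduce the conditions.

A run with the usual trace passes the temperature check. It needs no change of heating and no caveat about heat from the bed.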